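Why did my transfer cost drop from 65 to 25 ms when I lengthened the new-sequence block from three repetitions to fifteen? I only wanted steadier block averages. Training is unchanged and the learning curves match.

Most likely, people are adapting to the new sequence during the longer block. Transfer cost is largest at first, when the old sequence still prompts wrong predictions, and these can start shifting within two or three repetitions. Over fifteen, that interference fades and the new pattern may become familiar, which pulls the average down. With matching training curves, there is little reason to think they learned the original less well.

You can check with the data you have. Plot reaction time by repetition within the transfer block, then recompute the cost from only the first three, using the same baseline as before. If it comes back near 65 ms and shrinks afterwards, you have your explanation, and you can use that early window to compare both versions. Report the early-to-late speedup separately as adaptation.

Plot the return block too. People can need a few repetitions to readjust, which inflates any baseline that includes them. If you see that, use the end of training as the baseline for both versions.

If the cost is already small in those first three, check whether the new sequence changed too, since sharing more transitions with the trained one makes it easier. Then compare error rates and the confidence intervals on both costs, because difference scores are noisy in small samples.

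For steadier averages next time, use three or four short transfer probes separated by trained blocks, each with a different sequence matched for location frequencies and reversals. Compare each probe with the mean of the trained blocks on either side, omitting the first three repetitions after each return. If you need one long block, change the sequence on every repetition, but still check for a fading cost, since people may simply drop their old predictions.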